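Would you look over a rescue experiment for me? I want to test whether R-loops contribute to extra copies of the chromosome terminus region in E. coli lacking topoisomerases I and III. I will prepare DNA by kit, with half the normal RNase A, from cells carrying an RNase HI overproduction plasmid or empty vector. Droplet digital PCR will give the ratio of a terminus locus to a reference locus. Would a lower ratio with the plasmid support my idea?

Yes, it would be good evidence that hybrids are involved. Rescue becomes ambiguous when preparations like yours are probed with S9.6, since that antibody also detects leftover double-stranded RNA. Your droplets count DNA templates with no antibody, so the cross-reaction cannot affect them and you need no RNase III digest. Grow independent cultures of both strains under matched conditions, include the wild type as a baseline, and run no-template controls. Calculate the terminus-to-reference ratio for each culture, and interpret a reproducible return toward wild type as support for your hypothesis.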